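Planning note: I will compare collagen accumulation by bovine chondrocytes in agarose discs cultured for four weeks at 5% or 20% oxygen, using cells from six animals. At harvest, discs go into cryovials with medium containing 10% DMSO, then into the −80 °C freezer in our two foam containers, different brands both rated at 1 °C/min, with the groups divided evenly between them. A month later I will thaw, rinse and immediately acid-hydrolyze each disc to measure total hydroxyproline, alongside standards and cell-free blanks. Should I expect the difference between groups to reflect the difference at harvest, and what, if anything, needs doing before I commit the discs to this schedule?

The measured difference will match the difference at harvest if hydroxyproline is neither made nor destroyed in storage, stays in the discs, and is recovered equally from both groups.

Synthesis slows sharply on cooling and stops on freezing, and hydroxyproline is stable for far longer than a month at −80 °C. Cells grown at the two oxygen levels might survive freezing differently, but immediate hydrolysis gives survivors no time to alter the matrix, and the assay does not depend on viability. Any difference between the foam containers would mainly affect that same survival, and is balanced across groups anyway.

Retention is the least certain step. Lysyl oxidase requires oxygen, so one group could have less cross-linked collagen. If ice opened channels in the agarose, that group might lose more during thawing and rinsing, creating a difference where none existed. However, this requires a substantial pool of mobile collagen. Over four weeks, freely soluble material has had ample opportunity to leave with medium changes, while the retained collagen is largely assembled into fibrils around the cells. Even lightly cross-linked fibrils should not dissolve appreciably during one thaw and a brief rinse at neutral pH and physiological salt. Ruptured cells may release procollagen, but that pool is small beside weeks of deposition.

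At the assay stage, rinsing removes most of the medium and some of the DMSO, with any remainder common to both groups. Agarose browns in hot acid and can contribute background, but both groups contain the same gel, and the cell-free blanks account for that contribution.

There is therefore little risk that this schedule will distort the comparison. The difference should reflect collagen accumulated at harvest, and the discs can be frozen as planned without preliminary work.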